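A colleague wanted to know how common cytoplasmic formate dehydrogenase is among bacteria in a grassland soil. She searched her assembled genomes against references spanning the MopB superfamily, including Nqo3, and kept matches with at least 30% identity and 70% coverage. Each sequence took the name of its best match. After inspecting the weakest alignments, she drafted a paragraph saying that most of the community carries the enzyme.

The paragraph is premature. The complex I subunit Nqo3/NuoG shares the enzyme's fold but lacks its metal cofactor, and one missing ligand barely changes a score. A substantial share of her hits could be NuoG despite its presence among the references. She should align every hit, including the strongest, with NuoG and a structurally characterized formate dehydrogenase. Only sequences with cysteine or selenocysteine at the metal-ligating position should be retained, with ambiguous cases marked unresolved. She can then report the fraction of genomes carrying a retained sequence, with and without unresolved candidates.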